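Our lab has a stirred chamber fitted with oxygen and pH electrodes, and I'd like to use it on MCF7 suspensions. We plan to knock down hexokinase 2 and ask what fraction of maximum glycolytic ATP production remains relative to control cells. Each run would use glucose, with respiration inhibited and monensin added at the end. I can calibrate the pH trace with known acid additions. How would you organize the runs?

Pair every glucose run with a run containing no sugar. With respiration blocked and monensin present, MCF7 cells can appear to retain about a sixth of their glucose capacity without any sugar, and the standard corrections leave that in. An electrode cannot tell where protons came from. In a strong knockdown, a floor of that size could be much of what seems to remain.

First, split both control and knockdown suspensions into matched portions, and prepare medium for cell-free runs. Stagger them so that each is starved for 25 minutes.

Second, add 10 mM glucose to one portion and only 2 mM glutamine to its partner. Follow with 1 µM rotenone and 1 µM myxothiazol together, and finish with 100 µM monensin. Make the same additions to the cell-free chamber.

Third, convert the final slopes to proton production with your calibration. Complete the glutamine run even if its corrected baseline is zero, as the floor shows up after the drugs. If it ends level with the blank, the cells are intact and still suspended, and the glucose run responds, use your normal calculation.

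Fourth, if it ends clearly higher, express it as apparent glycolytic ATP production per cell and report it. Calculate the remaining fraction twice:

- The standard fraction is knockdown capacity ÷ control capacity.
- The alternative is (knockdown capacity − knockdown floor) ÷ (control capacity − control floor).

Give total capacity and flexibility both ways too, leaving oxygen-derived values alone. Whether the floor persists when glucose is present is an open question, so the alternative gauges how much your answer could move.

Finally, if that movement alters your interpretation, sample for lactate at the start and end of the post-drug pH interval under both fuels. Trim each run's capacity by any acid clearly beyond its lactate, and use it unchanged where the two are about equal.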